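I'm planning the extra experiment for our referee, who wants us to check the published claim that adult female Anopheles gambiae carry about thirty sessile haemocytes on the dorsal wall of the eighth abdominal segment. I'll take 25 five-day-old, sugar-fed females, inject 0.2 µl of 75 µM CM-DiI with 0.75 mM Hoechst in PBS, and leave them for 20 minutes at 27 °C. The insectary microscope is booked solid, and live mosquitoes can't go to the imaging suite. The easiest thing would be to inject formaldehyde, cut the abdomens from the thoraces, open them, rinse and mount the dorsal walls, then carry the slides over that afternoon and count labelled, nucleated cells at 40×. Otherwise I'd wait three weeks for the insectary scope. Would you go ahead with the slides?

The slides will serve if the cells on the mounted wall are those that were attached in life. Loss of label is unlikely to break that correspondence. CM-DiI is designed to survive aldehyde fixation, the staining takes place in the living mosquito, and same-day imaging in an aqueous mount involves no lipid extraction. Hoechst helps exclude dye specks and resolve clumps.

Handling deserves more thought. Cutting off the abdomen releases haemolymph and would ruin a count of circulating cells, but the claim concerns attached cells. These are fixed before any cutting, and the cut at the thorax is far from the eighth segment. Rinsing should then remove the free cells that ought to be excluded. Fixative could trap an occasional passing cell, but nothing stated suggests enough to distort a claim of about thirty. Injection injury might shift some haemocytes, although live imaging would require the same dye injection.

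Waiting would therefore offer little. Live observation can show directly that a cell is stationary, but it means looking through cuticle and scales, which can hide cells. An opened wall at 40× should give a clearer count, and 25 females of uniform age and diet are a reasonable sample for an approximate figure.

The practical weak point is that the eighth segment is small and lies at the tip, where it can tear or fold during opening. A damaged wall could give a low count that looked like a refutation. Decide whether each eighth tergite is complete and flat under transmitted light before viewing its fluorescence, and count only those that pass.

Going ahead with the slides is the right course, with good confidence that they will give the referee a fair test.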